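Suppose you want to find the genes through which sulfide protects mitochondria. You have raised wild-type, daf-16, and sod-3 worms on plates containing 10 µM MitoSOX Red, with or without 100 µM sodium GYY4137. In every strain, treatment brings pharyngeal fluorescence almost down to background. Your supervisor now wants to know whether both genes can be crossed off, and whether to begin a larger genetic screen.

The natural first move is to calculate percentage suppression in each strain and discard any gene whose mutant still responds. But think about what happened before the animals ate anything. Donor and probe sat together on agar, where GYY4137 can quench MitoSOX. No worm gene is needed for that. Even a mutant completely unresponsive to sulfide could go dark, and you would cross off the very gene you wanted.

This warning rests on little evidence, with no established mechanism, so begin by leaving out the worms. Set up seeded plates with donor or vehicle, each with and without probe, reproducing your mixing order and incubation. Look at their color and fluorescence. Next, run the same four conditions in buffer with xanthine and xanthine oxidase, because the probe needs oxidizing to shine. Subtract donor alone from donor plus probe, and divide by vehicle plus probe minus vehicle alone. If that falls below one by more than your replicates vary, those images cannot support your genetics.

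Now rebuild the experiment so that the reagents never share a plate. This remedy is reasoned but unproven, so try it on a small scale. Take each strain from synchronized L1 to young adult at 20°C on donor or vehicle alone. Wash three times with M9. Stain everyone in the dark on matching donor-free plates, with 10 µM probe across the entire volume. Stop as soon as vehicle animals are clearly above autofluorescence, since protection may fade. Allow an hour on reagent-free seeded plates, then measure terminal bulbs from raw images taken at constant settings.

Confirm that a brief donor exposure before washing leaves staining unchanged, while remembering that internalized donor remains untested. Check membrane potential for reduced uptake, and corroborate decreases with an independent redox sensor. Only then can you ask which mutant has lost the response.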